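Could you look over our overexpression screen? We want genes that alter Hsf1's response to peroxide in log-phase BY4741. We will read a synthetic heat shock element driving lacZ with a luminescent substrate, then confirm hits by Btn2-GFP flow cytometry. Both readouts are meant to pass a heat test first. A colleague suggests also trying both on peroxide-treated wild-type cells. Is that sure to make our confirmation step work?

No. That pilot tells you whether confirmation is usable, but it cannot make Btn2-GFP respond. Without it, you could reject every hit, because peroxide can induce lacZ in these cells without clearly raising the fusion, even when both pass with heat.

Findings vary between labs, so run three cultures with mock, heat and two peroxide doses, sampled early and late. Demand agreement if both reporters detect peroxide under identical conditions. If just one does, screen with it and keep its hits as candidates until you have tested their dependence on Hsf1.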